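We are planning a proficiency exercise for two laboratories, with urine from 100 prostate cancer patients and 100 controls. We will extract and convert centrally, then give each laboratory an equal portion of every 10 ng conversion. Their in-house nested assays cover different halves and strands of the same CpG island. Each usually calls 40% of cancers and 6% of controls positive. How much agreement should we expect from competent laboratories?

Differences in sample preparation are the usual suspect in these exercises, but central processing removes them. I would think instead about using agreement as a measure of skill when each observer gets different pieces of a very thin sample. If the pieces that matter are rare, two faultless observers can report opposite results, probably because only one was handed anything to find.

Your laboratories will receive separate aliquots and look for separate tumor fragments within them. Expecting nearly identical lists could lead you to fail a laboratory that had done nothing wrong.

Assays on different regions and strands often detect substantially different patients in low-input urine, and collecting after a rectal exam won't eliminate this. Under independence, 40 + 40 − 16 = 64 cancers would be positive somewhere. Shared shedding trims that modestly, to 40 + 0.7 × 24, or about 57. This implies only about 23 positive in both laboratories and 34 positive in just one. False positives will also pool, with about 10 controls flagged by at least one laboratory.

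Use those as planning figures, because the 0.7 comes from sparse evidence and pairs vary widely. Before setting a pass mark, have one laboratory run both assays on real urines and repeat one on fresh aliquots. If the repeat adds about as many cases as the other assay does, that would support sampling as the explanation. Judge the laboratories against the agreement seen in that pilot.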